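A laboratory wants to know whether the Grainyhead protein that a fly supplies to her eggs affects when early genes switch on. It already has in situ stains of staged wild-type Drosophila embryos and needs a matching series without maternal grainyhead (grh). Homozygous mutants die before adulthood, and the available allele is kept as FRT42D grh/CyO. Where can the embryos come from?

Eggs inherit their contents from the germline, so heterozygous mothers need homozygous germline clones. Selecting these with ovoD requires living grh/ovoD females, but the common 2R ovoD chromosome is lethal over grh, probably through insertion there.

Therefore, heat-shock hsFLP/+; FRT42D grh/FRT42D ubi-GFP larvae and mate the resulting females to non-GFP males. Nonrecombinant germlines load every egg with GFP, whereas mutant clones load none. It follows that you should hand-pick nonfluorescent embryos before fixation.

Reporters also depend on egg contents. Without maternal grh, a ftz-lacZ balancer may go undetected, so absent stripes cannot establish zygotic genotype.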